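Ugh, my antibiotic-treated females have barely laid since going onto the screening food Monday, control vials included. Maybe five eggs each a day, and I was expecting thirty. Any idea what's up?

I'd suspect the screening food first, especially if it's low in yeast or lacks their usual live yeast.

- Too little protein cuts laying within days. Add yeast paste, heat-killed if they must stay microbe-free.
- Solvent or dry food can put them off feeding. Use fresh vials with DMSO around 0.1 to 0.3%.
- Antibiotics can depress laying directly or by removing helpful bacteria. Allow several days off them, or switch to flies from bleached embryos.

Put treated and untreated females on normal food, screening food and screening food plus yeast, then count eggs on day three. Rescue by yeast suggests nutrition, recovery only on normal food suggests solvent or texture, and treated flies lagging everywhere implicates the antibiotics. Use females four to seven days old with males, since virgins lay little.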